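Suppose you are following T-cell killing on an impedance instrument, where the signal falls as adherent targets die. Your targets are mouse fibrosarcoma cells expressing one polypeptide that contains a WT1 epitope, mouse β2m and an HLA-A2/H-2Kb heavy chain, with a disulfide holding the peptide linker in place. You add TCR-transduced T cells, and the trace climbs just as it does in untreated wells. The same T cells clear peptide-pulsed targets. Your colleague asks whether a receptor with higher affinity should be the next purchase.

Traces like these arise when capable T cells meet a target that offers nothing they recognize. Tethering a peptide does not guarantee presentation. In this chimeric single-chain trimer, mouse β2m combined with either the disulfide trap or Y84A can give no response at all, whatever instrument is watching. Your pulsed targets show that the receptor works, so rebuild the target first.

Use human β2m, restore tyrosine 84 and introduce H74L, counting from the mature heavy chain. The order is human β2m leader, epitope, fifteen glycine-serine residues with no cysteine, mature human β2m, twenty more linker residues, and the anchored chimeric heavy chain.

Why might that help? Perhaps mouse β2m destabilizes the human domains, or perhaps the groove changes disturb presentation. We don't know which correction counts, and the evidence is narrow. So stain for human β2m, and rerun the plate beside an irrelevant-epitope trimer and pulsed cells bearing the untethered heavy chain. Check cytokines in undiluted supernatant too. If the trace still climbs, vary the β2m and the groove residues separately.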